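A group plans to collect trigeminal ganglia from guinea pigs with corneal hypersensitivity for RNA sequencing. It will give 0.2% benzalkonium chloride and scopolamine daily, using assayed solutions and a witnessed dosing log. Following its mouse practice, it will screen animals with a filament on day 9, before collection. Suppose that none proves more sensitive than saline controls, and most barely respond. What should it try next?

Model answer: Underdosing is the natural suspicion, but the assays and log would exclude weak solutions and missed doses.

The more telling detail is that the screening date comes from another animal. Responses to sustained injury can unfold in stages, with timing that differs among species. A test applied too soon may find the opposite of the desired state in a model that is developing normally.

Day 9 falls close to the time when these guinea pigs have edematous, sometimes ulcerated corneas and are nearly insensitive, probably as a result of acute injury. Ganglia collected then would represent that stage, and would be mislabeled as a pain model. Raising the dose would risk worse ulcers, while abandoning the animals as denervated would waste the cohort.

The group should keep the regimen unchanged and wait, under veterinary supervision and with humane endpoints in force. The numbness gives way to hypersensitivity by about day 21 even though exposure continues. It should screen again then, looking for blinks at around 50 mm against 25–30 mm in controls. It should collect from hypersensitive animals whose ulcers and edema have largely healed, maintaining both agents until collection.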